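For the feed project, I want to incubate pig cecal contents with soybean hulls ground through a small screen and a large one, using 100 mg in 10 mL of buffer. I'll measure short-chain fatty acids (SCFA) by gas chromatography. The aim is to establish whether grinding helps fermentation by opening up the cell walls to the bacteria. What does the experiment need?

A quick comparison could credit opened cell walls with SCFA that comes from simply having fine particles present. The effect is known in human stool communities, where glass beads modestly increase SCFA over 24 hours in minimal medium with 5% glucose, and finer beads do more. Labs get differing results, and pigs are another system, so I should treat it as a risk to test.

I'll split each pig's inoculum among fine beads, coarse beads and none. The beads will be washed, autoclaved, matched to my grinds and loaded at both 100 mg and 2.5 g per bottle. All these bottles get equal glucose, in one series at 5% in Bacteroides minimal medium, and in another in my buffer at a dose giving hull-like yields. After 24 anaerobic hours, I'll compare SCFA and pH within animals.

Flat, tight results mean that glass does little here. A rise only at 2.5 g decides nothing, as hulls may have much more surface per gram. If fine beads outdo coarse at equal mass, I'll report the grinding effect without subtraction and stop short of attributing it all to cell wall opening.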